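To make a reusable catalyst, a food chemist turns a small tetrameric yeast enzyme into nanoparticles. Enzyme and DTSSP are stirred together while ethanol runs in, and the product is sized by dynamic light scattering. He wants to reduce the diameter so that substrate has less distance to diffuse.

**Which part of his recipe deserves attention first?**

The timing of DTSSP does. Supplied during particle formation, it can promote growth, so a stronger dose meant to set the catalyst quickly may coarsen it.

**How can he get fine particles that are still stable?**

He desolvates the enzyme alone, collects it by centrifugation, and redisperses it in phosphate buffer. Crosslinking comes last, once the ethanol has been removed.

**Is success guaranteed with this enzyme?**

No, the effect has not been established across proteins. He should prepare batches in both orders and compare diameters in identical buffer.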